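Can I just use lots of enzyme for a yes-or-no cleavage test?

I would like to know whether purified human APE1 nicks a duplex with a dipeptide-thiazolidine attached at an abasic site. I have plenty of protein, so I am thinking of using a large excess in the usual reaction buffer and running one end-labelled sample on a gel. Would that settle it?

Best answer: No, you would get a misleading negative. The usual 10 mM MgCl2 nearly shuts down incision of this adduct, even with micromolar APE1. The usual pH of 7.5 is a smaller handicap.

Put a second reaction beside it, containing 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2 after allowing for EDTA, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA, at 30°C. There APE1 cuts slowly, just 5′ to the adduct.

Excess protein will not hurry it. With 6 nM duplex, the benefit ends at 10–20 nM. Slow cutting could reflect poor binding or a sluggish step after binding, and that plateau makes the second the stronger candidate. Find your plateau, then sample over 5–40 minutes.

Measure loss of the adduct band, with no-enzyme, enzyme plus 10 mM EDTA, AP and lesion-free controls. Contaminating AP DNA mimics the 5′-labelled product, so repeat with a 3′ label. Answer yes if you see a peptide-bearing fragment running more slowly than the AP product.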